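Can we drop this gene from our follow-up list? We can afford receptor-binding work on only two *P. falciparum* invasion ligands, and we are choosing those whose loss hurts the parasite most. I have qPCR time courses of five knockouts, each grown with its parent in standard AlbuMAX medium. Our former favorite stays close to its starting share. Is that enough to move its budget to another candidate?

Not yet, because your shortlist could depend on the supplement. A ligand knockout can nearly keep pace in AlbuMAX yet all but vanish within a couple of weeks in human serum. You cannot calculate the serum cost from your present curves.

Rerun all five in parallel arms of the same base, with either 0.5% AlbuMAX II or 10% non-immune, blood-group-compatible serum. Hold lots constant and match red cells and handling. Give every line two cycles on its own in each medium, then mix synchronized knockout and parent rings 1:1 in replicate wells. Sample at the start and every cycle for seven or eight cycles.

Using calibrated qPCR, fit ln(knockout/parent) against cycle for each well, leaving out unquantifiable points. Take minus the slope as the cost, test the cycle-by-medium interaction, and rank within each medium.

A large cost in either medium keeps a candidate in contention. The evidence for this effect is limited, and your ligands may not show it, so confirm any decisive difference with another clone, serum pool and blood donor before moving money.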